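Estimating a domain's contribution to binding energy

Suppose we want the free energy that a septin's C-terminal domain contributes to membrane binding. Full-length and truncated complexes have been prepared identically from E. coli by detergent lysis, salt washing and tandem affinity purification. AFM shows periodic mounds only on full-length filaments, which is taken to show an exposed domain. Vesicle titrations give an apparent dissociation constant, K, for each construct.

The usual estimate is ΔΔG = RT ln(K_truncated/K_full). It assumes that the samples differ only by the domain.

Consider their history. During expression and lysis, the domain meets bacterial membranes. Lipid bound hydrophobically resists salt and can apparently outlast detergent and both columns. Each mound therefore has a volume

V = V_domain + V_cargo.

Both terms recur with the filament's period, and truncation sets both to zero. Neither spacing nor deletion can separate them.

Now let cargo multiply each construct's K by an unknown factor a. Substitution gives

ΔΔG_apparent = ΔΔG_true + RT ln(a_truncated/a_full).

If cargo weakens only full-length binding, the domain's contribution is underestimated. This effect is untested, and carryover itself is inferred indirectly. We must therefore measure the cargo, validating each procedure for this protein.

1. Estimate V_domain as 1.2 nm³ per kDa. In images without added lipid, excess volume beyond tip broadening, fusion or spreading to a thickness of 4–5 nm suggests cargo.
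2. Identify it, which is the decisive step. Extract each batch of both constructs and a buffer blank with chloroform and methanol. Analyze for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent by thin-layer chromatography or mass spectrometry.
3. Count it. Measure moles of phosphorus, P, in the washed organic phase, which excludes nucleotide. With fractional spike recovery f and n moles of complex, phospholipid per complex is r = (P − P_blank)/(f × n). Adjust for cardiolipin's two phosphorus atoms, and set the detection limit with standards.
4. If lipid is present, wash immobilized complexes with CHAPS before tag cleavage, remove the detergent, and verify r and integrity.
5. Reimage. Mounds lost on stripping and restored by lipid strongly indicate cargo. Fixed, domain-sized mounds with negative sensitive assays favor protein. Without chemistry, fusing mounds remain putative co-purified lipid clusters.
6. Repeat the titrations once r is low and matched, ideally below the number of binding sites. Calculate ΔΔG from these constants, and report whether stripping changed them.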